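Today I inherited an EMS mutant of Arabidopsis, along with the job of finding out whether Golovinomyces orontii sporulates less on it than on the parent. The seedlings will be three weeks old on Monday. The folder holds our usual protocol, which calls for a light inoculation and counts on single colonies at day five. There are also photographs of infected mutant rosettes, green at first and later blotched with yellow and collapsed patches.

If those patches matter, they presumably deprive the fungus of live cells. With few spores, they might not even form by day five, and I could wrongly call the mutant susceptible. I need a strong challenge and time for the response to act.

On Monday I will therefore give both genotypes about 100 conidia/mm² together, with agar-coated coverslips between pots to confirm the dose. The following Monday I will stain one leaf from each of twelve plants per genotype in trypan blue.

Colonies will have run together, so I need counts per area. Five random fields of 0.16 mm² cover 0.8 mm², and dividing the mature conidiophores by that gives one value per plant. I must resist moving off dead or blank fields.

A second tray gets 1 conidium/mm², for hyphal lengths through day four and per-colony counts on day five. A third stays uninoculated.

The schedule was worked out for only one other mutant, so I will photograph daily and check that lesions lead harvest by about three days. Then I will repeat with fresh plants.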